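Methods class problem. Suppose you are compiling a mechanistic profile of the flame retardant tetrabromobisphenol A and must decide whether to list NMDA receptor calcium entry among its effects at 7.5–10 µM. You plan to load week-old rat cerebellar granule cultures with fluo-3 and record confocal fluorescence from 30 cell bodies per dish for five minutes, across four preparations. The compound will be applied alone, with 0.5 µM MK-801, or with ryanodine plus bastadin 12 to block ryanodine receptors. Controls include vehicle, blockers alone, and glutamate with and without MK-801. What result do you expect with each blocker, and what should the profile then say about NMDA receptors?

Fluo-3 reports free cytosolic calcium, which reflects entry and store release minus buffering and removal. Tetrabromobisphenol A is generally described as mobilizing ryanodine-sensitive stores. On that recollection, the compound should raise somatic fluorescence, ryanodine plus bastadin 12 should remove much of the rise, and MK-801 should remove a smaller part, possibly too little to detect. The tempting reading would be that NMDA receptors are uninvolved at these concentrations.

An ineffective antagonist would undermine that reading, but glutamate with and without MK-801 tests for it. The same control establishes that these young cultures have functional receptors. Vehicle and blockers alone cover solvent effects and baseline shifts, and four preparations guard against an unusual culture.

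What remains is whether the measurement could miss real entry. Bath glutamate produces a large signal, so detecting it does not establish sensitivity to a small one. Modest influx, especially on neurites, could be buffered, taken up by mitochondria or pumped out with little effect on cell bodies already responding to store release. It could also develop beyond five minutes as endogenous glutamate accumulates. Even complete suppression by ryanodine and bastadin would not exclude it, because a small influx can trigger a much larger release through ryanodine receptors. Imaging more cell bodies would not remove these limitations.

A reproducible reduction by MK-801 would therefore support an NMDA receptor contribution, though not direct action on the receptor. An unchanged signal would carry a real risk of a false negative, and that is a likely enough outcome to warrant measuring entry itself. The plan should add radioactive calcium-45 uptake at 7.5 and 10 µM, with and without MK-801, which accumulates influx over whole cells and does not directly register store release. The profile should list NMDA receptor calcium entry if that uptake is blocked by MK-801. With negative imaging alone, it should say that no contribution to the early somatic signal was detected and that entry remains unresolved.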